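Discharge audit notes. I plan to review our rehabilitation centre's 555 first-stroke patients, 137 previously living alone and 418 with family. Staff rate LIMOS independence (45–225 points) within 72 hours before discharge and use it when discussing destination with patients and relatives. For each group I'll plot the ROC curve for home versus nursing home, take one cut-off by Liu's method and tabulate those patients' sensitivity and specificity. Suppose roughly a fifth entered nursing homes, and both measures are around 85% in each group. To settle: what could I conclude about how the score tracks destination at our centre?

The nursing-home patients limit precision. If a fifth of each group went there, I have about 27 who lived alone and 84 who lived with family, against 110 and 334 going home. At 85%, rough 95% margins are ±13 and ±8 percentage points for classifying nursing-home patients, and ±7 and ±4 for those going home.

Could choosing and assessing each cut-off in the same patients be creating the agreement? Liu's method maximises sensitivity times specificity, so it will exploit some chance variation. That would be serious with only a handful of admissions, or if I were searching through many predictors. Here I am choosing one threshold per group on one existing score. I'd expect optimism of roughly two to four points in the smaller group and one or two in the larger. That is well within the sampling margins and leaves strong separation, so the analysis can stand.

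Staff use LIMOS in the destination discussions, which makes its influence part of the practice I am describing. The figures therefore concern where patients went under that practice, without establishing where they would have done best.

I'll report each ROC curve and its area, the cut-off, and sensitivity and specificity with counts and confidence intervals, labelled as calculated in these patients.

I could conclude that discharge LIMOS tracks destination closely at our centre, both for people who lived alone and for those who lived with family. In each group, about 85% of those going home scored above that group's cut-off, and about 85% of those entering nursing homes scored below it.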